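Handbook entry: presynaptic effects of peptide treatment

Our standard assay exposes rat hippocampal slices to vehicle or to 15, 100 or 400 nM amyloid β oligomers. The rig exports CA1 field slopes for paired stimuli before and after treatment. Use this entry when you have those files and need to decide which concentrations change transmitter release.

1. Mark unchanged paired-pulse ratios as inconclusive, because they can miss altered release. Low doses can raise release, and higher ones can lower it.
2. Image FM1-43 unloading or pHluorin at each dose. Trust this most, since it bypasses postsynaptic receptors.
3. For support, repeat recordings with 100 µM cyclothiazide in peptide and vehicle groups, because resting AMPA receptor desensitization might conceal increased release.
4. Measure cyclothiazide's own effect against time-matched slices without it. The concealment idea is unreplicated, and labs disagree about whether desensitization normally lowers the ratio.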